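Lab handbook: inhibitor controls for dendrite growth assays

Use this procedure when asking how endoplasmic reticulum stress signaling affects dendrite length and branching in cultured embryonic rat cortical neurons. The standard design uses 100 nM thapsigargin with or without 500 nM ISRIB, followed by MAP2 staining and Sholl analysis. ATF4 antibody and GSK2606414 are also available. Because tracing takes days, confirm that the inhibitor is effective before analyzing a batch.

Most people begin by looking for dimmer ATF4 staining. Under these conditions, however, ISRIB restores part of neuronal translation with little loss of ATF4, so that check can condemn a usable batch.

1. **Prepare two sets of sister wells with vehicle, thapsigargin, and thapsigargin plus ISRIB.** The response is not the same in every lab, so establish both outputs in our cultures.

2. **Measure protein synthesis in one set.** This reveals activity that ATF4 misses. For example, follow five hours of treatment with a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium, then click-label and image individual neurons.

3. **Measure nuclear ATF4 in MAP2-positive cells in the other at six hours.** If it persists, a dendrite defect that survives ISRIB may still involve ATF4.

4. **Use 2 µM GSK2606414 when ATF4 must be suppressed.** This PERK inhibitor lowers it strongly while restoring about as much translation as ISRIB.

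5. **Accept partial recovery of translation.** Full recovery is not expected, so once ISRIB raises synthesis above the stressed level, start tracing.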